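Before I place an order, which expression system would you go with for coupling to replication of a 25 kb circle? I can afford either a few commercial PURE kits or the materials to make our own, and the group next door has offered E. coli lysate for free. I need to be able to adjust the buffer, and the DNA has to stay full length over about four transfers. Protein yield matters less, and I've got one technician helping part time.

I'd buy commercial PURE, choosing a kit with the enzymes and ribosomes separate from the energy solution, such as PUREfrex, and make that solution yourself. Homemade PURE could take your technician months, and lysate nucleases make keeping 25 kb intact a gamble.

Standard PURE buffer tends to inhibit replication, so lower the tRNA and rNTPs, add dNTPs, and titrate magnesium in 2 mM steps, since nucleotides bind it. Use 5 to 10 µL reactions at 30 °C and freeze the enzymes in single-use aliquots.

Order one kit first and check DNA length through four transfers on a gel, with a no-dNTP control to reveal carryover. If you're replicating from oriC and smaller circles appear, restart with 8% (w/v) dextran 200,000 in every round, since crowding can limit their formation. Making your own PURE, by the OnePot method, becomes worthwhile if you need hundreds of reactions or the storage buffers prove inhibitory.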